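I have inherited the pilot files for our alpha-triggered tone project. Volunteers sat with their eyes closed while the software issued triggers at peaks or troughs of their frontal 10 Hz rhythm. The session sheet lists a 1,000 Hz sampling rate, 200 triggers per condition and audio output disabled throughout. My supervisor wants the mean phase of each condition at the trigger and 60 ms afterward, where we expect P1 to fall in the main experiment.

My first question is whether anything after the trigger could contaminate the estimate. A zero-phase filter draws on future samples. When a loud tone evokes a large response, conditions that start opposite can look nearly in phase 60 ms later, probably because that response spreads backward. This can happen with perfectly good targeting, and it would call for a causal estimate.

But the audio was disabled. Nobody heard a tone, so these files contain no evoked response to spread. The standard analysis is appropriate.

I will filter the continuous EEG forward and backward from 7.5 to 12.5 Hz, apply the Hilbert transform, and read the angles at 0 and 60 ms, leaving out triggers near the file edges. For each condition, I will average exp(i × (measured − target)) at the trigger, working in radians. The angle of that average gives the bias, and its length gives the consistency.

Over 60 ms, both circular means should advance by about 360° × 10 × 0.060 = 216° and remain roughly opposite. I can report them as they come.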